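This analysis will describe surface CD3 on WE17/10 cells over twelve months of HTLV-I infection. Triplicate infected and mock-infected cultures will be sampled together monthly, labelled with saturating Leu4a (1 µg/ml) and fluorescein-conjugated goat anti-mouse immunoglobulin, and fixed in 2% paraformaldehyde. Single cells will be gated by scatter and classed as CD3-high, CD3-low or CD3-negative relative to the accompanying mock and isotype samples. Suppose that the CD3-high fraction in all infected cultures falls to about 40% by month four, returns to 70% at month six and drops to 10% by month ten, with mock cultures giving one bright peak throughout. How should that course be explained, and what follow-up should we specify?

We will read this course as a real, infection-associated loss of surface CD3, interrupted by a temporary recovery of the CD3-high population. Staining differences between months cannot reasonably explain it. Antibody is saturating, and gates are set against mock and isotype samples stained in the same session, so a weak session would dim the mock too. It would not selectively move most infected cells out of the bright peak in all three cultures.

The rebound most likely reflects changing subpopulations. Early CD3-low cells with strong viral expression may grow poorly and be overtaken by uninfected or virally silent cells, before CD3-deficient infected cells come to dominate. Re-expression within the same cells is also possible, and fractions alone cannot distinguish these.

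We will therefore bank cells monthly and sort the three classes at months four, six and ten. Reculturing will compare their growth and test for CD3 recovery, while proviral load, Tax expression and integration-site clonality will track infection and selection. CD3-chain transcripts and intracellular staining will distinguish reduced synthesis from failed surface delivery.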